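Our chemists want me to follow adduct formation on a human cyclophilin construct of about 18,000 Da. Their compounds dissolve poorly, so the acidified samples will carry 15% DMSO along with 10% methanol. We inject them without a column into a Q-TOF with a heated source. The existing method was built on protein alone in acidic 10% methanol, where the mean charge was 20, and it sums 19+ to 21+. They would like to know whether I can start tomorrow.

I cannot assume those windows will transfer. My instinct is that a solvent as involatile as DMSO should push charge upward, but 15% can pull it down by two or three, even with the protein already unfolded by acid. Compaction is the suggested reason, though it is unproven. If I watched only 19+ to 21+, I could mistake a shifted envelope for lost protein.

My estimate is 20 × 0.85–0.9, or 17 to 18. Using m/z = M/z + 1.007, that puts the unmodified protein near 1059.8 and 1001.0.

Not every lab sees this decrease, so today I will record the full envelope in the real 15% DMSO mixture at tomorrow's source settings. I will calculate the mean as Σ(zI)/ΣI, with I the intensity at charge z, and take the three consecutive states with the highest total. They should include the tallest peak, and moving the set one charge either way should not improve the sum. After flushing, I will repeat the DMSO-free sample to look for carryover. Then we can start.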